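A retinal biologist would naturally assume that outgrowth staining for βIII-tubulin consists of axons. Yet some glia leaving cultured retina contain this protein, and more emerge after the blood supply has been interrupted. Without a separate glial stain, their spread is scored as nerve regrowth.

A water analyst likewise reads a brown Legiolert well as Legionella pneumophila. When another bacterium giving that colour settles in an outlet, counts stay high and disinfection appears to fail. Species-specific PCR on the wells reveals the mistake.

The biology differs, but both workers name things by one signal in surroundings that contain other sources of it.

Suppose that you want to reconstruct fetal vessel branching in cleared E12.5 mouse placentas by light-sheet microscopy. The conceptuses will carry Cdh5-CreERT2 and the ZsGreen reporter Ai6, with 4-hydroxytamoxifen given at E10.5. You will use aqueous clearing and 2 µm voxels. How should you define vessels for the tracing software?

A green threshold would accept every source, as the tubulin stain and brown wells do. If trophoblast contributes, the software will add maternal channels and false connections to the fetal tree.

That is a strong suspicion for Ai6, because with Ai14 this pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, beside maternal blood, along with fetal endothelium and roughly 70% of blood progenitors. Trophoblast Cdh5 expression is probably responsible. MCT4-positive layer II is spared, but your voxels cannot reliably resolve that gap, so the check needs a second instrument.

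1. Section a littermate placenta and stain for both MCT1 and MCT4.
2. Use confocal imaging to seek green on the maternal side of MCT4.
3. Identify fetal vessels on adjacent sections with CD34 or Endomucin.
4. Confirm that this antibody penetrates cleared tissue, and trace its channel.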